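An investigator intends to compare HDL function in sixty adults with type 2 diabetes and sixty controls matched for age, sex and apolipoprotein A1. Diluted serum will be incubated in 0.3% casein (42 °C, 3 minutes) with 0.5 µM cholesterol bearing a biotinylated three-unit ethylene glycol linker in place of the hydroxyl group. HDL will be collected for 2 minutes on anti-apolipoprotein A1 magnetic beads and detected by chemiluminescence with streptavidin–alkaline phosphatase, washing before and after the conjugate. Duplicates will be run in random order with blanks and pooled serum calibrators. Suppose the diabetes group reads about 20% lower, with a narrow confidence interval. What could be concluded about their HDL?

I'll start with what a cholesterol tracer has to do. Classical HDL assays use radiolabelled cholesterol, which is chemically the native molecule. They rely on its rings and side chain entering the lipoprotein's lipid, and sometimes on its hydroxyl being esterified by LCAT. This probe keeps the rings and side chain but lacks the hydroxyl, so it can report insertion but cannot report esterification. For a three-minute uptake assay, that is a reasonable scope.

Could it be attaching through the tag instead? To explain a 20% difference, tag binding would have to supply at least a fifth of the control signal, even if it vanished entirely in diabetes. Yet biotin and a short ethylene glycol chain are fairly polar, HDL has no recognized high-affinity site for them, and the sterol is intensely hydrophobic. Weak contacts should be suppressed by casein and lost in the washes. Also, the biotin must be exposed for streptavidin to detect it. I therefore expect the signal to come from sterol buried in the particle with its tag pointing outwards, and I would dismiss tag binding.

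I also wonder whether the beads might simply collect less HDL from the diabetes samples. Matching for apolipoprotein A1 removes the obvious cause. Glycation could alter an epitope, but only a small fraction of the protein is normally modified at any one site, so a 20% loss of capture seems unlikely.

I would conclude that HDL from the diabetes group takes up about 20% less of this cholesterol analogue at comparable apolipoprotein A1 levels, which supports reduced cell-free cholesterol uptake capacity. Altered lipid composition or particle size could underlie it. The result would not by itself establish impaired ABCA1-mediated efflux, reduced esterification or that diabetes caused the difference.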